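Anyone cloning a pathway would assume it harmless without inducer or substrate. Yet genes for importing benzoate and coupling it to coenzyme A can prove unclonable together in E. coli. Leaky expression and traces in the broth probably drain the essential cofactor.

Pharmacologists can be caught out too. A dose of LDN-193189 that silences a signal from the growth factor BMP only dampens it when TGF-β is the stimulus, possibly because a second receptor assists. Both supposed shutdowns leave enough running to matter.

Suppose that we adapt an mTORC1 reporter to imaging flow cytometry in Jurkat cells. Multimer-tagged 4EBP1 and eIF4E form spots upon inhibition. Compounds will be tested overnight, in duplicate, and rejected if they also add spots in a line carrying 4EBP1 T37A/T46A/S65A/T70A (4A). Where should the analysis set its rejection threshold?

Any threshold presumes that this shutdown is complete. The alanines stand where the withheld inducer and the drug stood, and clustering could amplify whatever escapes them. The best inhibitors might then be rejected first.

Under the microscope, 4A can gain puncta when mTORC1 is inhibited, probably through additional sites. Experience varies among laboratories, and for this setup it remains a suspicion.

So before choosing a cutoff, compare 4A with a version whose serines and threonines are all alanines. Use vehicle and Torin1, starting at 50 nM for 12 hours and confirming that wild type responds. Set the threshold from the variation in a line that stays equally high, and classify hits by blotting phospho-S6K and phospho-4EBP1.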